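Read hastily, a habitat model can say that a plant avoids forest, grassland and cropland alike. Its land cover scores merge several maps, and wherever those disagree, the score is split among classes. The plant may simply grow where mapping is poor.

A compression test can similarly suggest that a calcium-thickened legume protein suspension forms a weaker network when set by heat than by pressure. The thickened mixture holds bubbles, which grow on heating and probably cause the softness. Either way, an unmeasured trait may move the score while the intended property gets the blame.

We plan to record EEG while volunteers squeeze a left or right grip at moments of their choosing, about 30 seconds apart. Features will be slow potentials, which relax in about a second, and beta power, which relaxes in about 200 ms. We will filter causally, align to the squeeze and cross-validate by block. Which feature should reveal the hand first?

When measures differ in something that feeds their score, that alone can set their ranking. Our equivalent of disputed pixels or bubbles is signal memory. If both features separate the hands equally at the squeeze, expect slow potentials to win, and to be mistaken for an early decision. Unlike bubbles, memory belongs to the thing under study, so we model it instead of removing it.

An aligned ramp can stretch back a few relaxation times even when the signal forecasts nothing. Use this procedure, which rests on models and awaits validation on recordings.

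1. Keep the continuous record, and cut past-only windows at regular times regardless of squeezes.
2. Label each left, right or nothing at several horizons, keeping natural frequencies. Never regroup by time remaining.
3. Report the held-out reduction in log loss, separately for choice and timing.
4. Compare aligned curves with simulations matching each feature's dynamics, with squeezes randomly gated at the observed rate. Do not substitute label permutation.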